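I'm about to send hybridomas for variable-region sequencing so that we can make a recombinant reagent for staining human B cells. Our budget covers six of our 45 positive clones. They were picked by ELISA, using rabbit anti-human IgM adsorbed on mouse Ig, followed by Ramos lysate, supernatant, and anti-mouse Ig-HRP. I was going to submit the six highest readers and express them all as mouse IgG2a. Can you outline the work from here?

Hold the shipment until you have repeated the ELISA with a detector that is blind to IgM. Adsorption does not guarantee that your rabbit serum ignores mouse IgM. Your highest readers could be unrelated IgMs caught by the coat, and their variable regions would give you useless recombinants.

1. Assay all 45 with protein G-HRP beside the original conjugate, with and without lysate. Use an F(ab')2 capture coat, or protein G will bind the rabbit IgG in every well.
2. Add irrelevant mouse IgM and IgG at concentrations typical of your cultures. Sera differ and the evidence is slim, but IgM signal that requires only the coat exposes cross-capture. With protein G, it should vanish while a known IgG against human IgM remains positive.
3. Isotype the clones. Favor lysate-dependent IgGs seen by both detectors, keeping those missed by protein G in reserve. Judge IgM clones only on directly coated antigen.
4. Verify the shortlist on purified IgM, Ramos cells, and an IgM-negative line to exclude binders of co-captured proteins.

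Sequence the best six that pass, and repeat the staining after expression.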